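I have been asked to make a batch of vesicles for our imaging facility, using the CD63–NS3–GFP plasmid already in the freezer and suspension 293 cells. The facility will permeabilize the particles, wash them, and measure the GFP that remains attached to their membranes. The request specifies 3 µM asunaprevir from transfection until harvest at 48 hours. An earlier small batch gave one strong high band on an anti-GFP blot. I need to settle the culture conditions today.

I will keep the asunaprevir at 3 µM as requested. I would omit it if they needed soluble cargo, because protein loaded under inhibition stays tethered even after the vesicles are washed and warmed. Here the measurement is of GFP attached to membranes, so lasting attachment is the goal, and any released GFP would be lost on permeabilization and washing. I will add the drug at transfection, harvest at 48 hours and purify cold. Before handing over the batch, I will confirm by blot that nearly all the signal is full-length fusion.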